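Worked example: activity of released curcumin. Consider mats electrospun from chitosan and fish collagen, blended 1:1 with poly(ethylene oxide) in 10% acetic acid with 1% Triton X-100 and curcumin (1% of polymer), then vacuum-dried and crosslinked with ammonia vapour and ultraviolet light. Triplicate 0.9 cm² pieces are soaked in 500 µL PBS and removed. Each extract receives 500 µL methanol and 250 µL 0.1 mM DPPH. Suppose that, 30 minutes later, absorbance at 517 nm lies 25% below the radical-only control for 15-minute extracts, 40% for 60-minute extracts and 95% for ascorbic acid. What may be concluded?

Start with how much radical there is to bleach. Each tube receives 25 nmol of DPPH, giving 20 µM and an absorbance of roughly 0.2 over 1 cm. Your decreases correspond to about 6 and 10 nmol consumed, or roughly 3 and 5 nmol of curcumin at two radicals per molecule. The ascorbic acid result shows that neither extract has exhausted the assay.

If a piece weighs roughly 1 to 3 mg, it holds around 20 to 70 nmol of curcumin. Poor solubility, or losses under ammonia and ultraviolet light, could limit what reaches the extract, but only about a tenth to a quarter needs to emerge active. The Triton retained in the mat could reach roughly 1 mM in the soak, above its micelle threshold of about 0.25 mM, so dissolving the required 10 µM curcumin is quite plausible.

Could the carrier be doing the bleaching instead? Poly(ethylene oxide), Triton and acetate are poor radical scavengers, and neutralised chitosan barely dissolves in PBS. Collagen can leach, but it has few readily oxidised residues, and substantial bleaching by such material generally takes milligrams per millilitre. Your tube would contain at most a few tenths of that unit. A small background is likely, but 40% would be surprising. Any haze from polymer precipitating in methanol would raise the absorbance and understate the activity, while curcumin itself absorbs little at 517 nm.

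You can conclude that the mats release radical-scavenging activity into PBS, with more present at 60 minutes than at 15, and that curcumin, possibly with its phenolic breakdown products, is the likeliest main source. An identically processed curcumin-free mat would let you put a number on its share. The 25% and 40% describe scavenging under these conditions, and do not give the fraction of curcumin released or its potency relative to ascorbic acid.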